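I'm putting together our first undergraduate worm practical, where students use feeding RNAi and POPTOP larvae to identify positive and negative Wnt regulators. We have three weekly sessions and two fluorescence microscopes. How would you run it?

I'd give pairs of students a small, coded RNAi panel and have them photograph one tissue, such as the L4 spermatheca, for analysis on laptops. Use empty vector as the baseline, sys-1 and pop-1 as expected dimmers, pry-1 as a candidate brightener, and dpy-13 as a visible RNAi control. Pilot everything on your microscopes, since responses vary by tissue.

- In week one, students practice handling worms, make predictions and seed plates containing 1 mM IPTG and 25 µg/ml carbenicillin. Induce overnight, then refrigerate.
- Between sessions, you bleach adults three days before class and plate about 100 synchronized L1s per plate 44 to 48 hours before class, at 20°C.
- In week two, students mount L4s in 5 mM levamisole on agarose pads and image at fixed exposure. Give each pair 25 minutes for ten control and ten knockdown animals, so twelve pairs fit into three hours.
- In week three, they measure background-subtracted fluorescence in Fiji, pool results and decode the genes.

Have students report knockdowns as raising or lowering POPTOP, and keep lit-1 for a discussion puzzle. It is a positive regulator, yet losing it can brighten the L4 spermatheca, possibly because POP-1 builds up in nuclei. The direction isn't the same everywhere, so include it in your pilot. Then discuss why calling a regulator positive or negative also takes POP-1 localization and a fate readout, such as seam cell counts.

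If your microscopes lack cameras, blind scoring as dim, normal or bright works for strong effects. Set up spare plates staggered by a few hours, and save your pilot images so that a failed batch still leaves everyone with data.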